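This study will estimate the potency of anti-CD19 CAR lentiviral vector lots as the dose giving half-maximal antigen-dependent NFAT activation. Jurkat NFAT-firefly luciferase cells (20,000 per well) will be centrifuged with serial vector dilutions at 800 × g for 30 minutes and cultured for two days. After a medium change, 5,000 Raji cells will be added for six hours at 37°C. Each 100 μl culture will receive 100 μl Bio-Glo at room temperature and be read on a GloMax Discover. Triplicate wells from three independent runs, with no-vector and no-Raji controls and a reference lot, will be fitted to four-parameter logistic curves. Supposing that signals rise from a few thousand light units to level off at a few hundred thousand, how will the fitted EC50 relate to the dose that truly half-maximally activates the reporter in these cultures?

The fitted EC50 will be read as the vector dose giving half the maximal reporter response in these cultures, with the controls establishing dependence on both vector and Raji cells.

That reading would fail if the plateau were set by the detection system, since a clipped curve reaches half its apparent maximum too early and makes a lot look more potent. This would require the luminometer to saturate or the substrate to run short. A few hundred thousand light units is, however, orders of magnitude below the upper limit of a GloMax Discover. Bio-Glo added at the intended one-to-one ratio supplies luciferin in large excess for cultures of this size, so light remains proportional to luciferase across this roughly hundredfold range.

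The plateau therefore reflects the cells, as transduction and stimulation by the fixed number of Raji cells reach their limits. The fitted EC50 will estimate the true half-maximal dose within ordinary run-to-run error, and each lot's relative potency will be reported as the reference EC50 divided by its own.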